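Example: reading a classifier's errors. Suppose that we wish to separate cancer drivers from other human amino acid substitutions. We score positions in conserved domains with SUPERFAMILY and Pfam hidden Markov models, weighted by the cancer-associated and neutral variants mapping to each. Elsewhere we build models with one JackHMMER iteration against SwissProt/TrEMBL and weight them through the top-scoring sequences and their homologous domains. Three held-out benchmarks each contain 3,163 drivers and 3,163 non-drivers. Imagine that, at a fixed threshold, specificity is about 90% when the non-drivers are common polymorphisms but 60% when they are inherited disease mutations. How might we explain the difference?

The score responds to two things: how poorly a substitution fits its position in the alignment, and whether the domain carries more cancer-associated than neutral variants. Neither directly measures a growth advantage. Common polymorphisms mostly occupy tolerant positions, whereas inherited disease mutations often disrupt conserved ones, just as drivers do. Some also fall in the same domain families, such as kinases, and your weighting never taught the model to reject them.

If the classifier recognised only general damage, it would flag inherited disease mutations about as often as drivers. A false positive rate rising from 10% to 40% fits substantial sensitivity to damage, with some cancer discrimination remaining if driver sensitivity is well above 40%.

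I also wondered whether the automatically built JackHMMER models, with their indirect weights, might be responsible. They may be noisier, but the same procedure scores both negative sets. To explain 30 percentage points, they would need to be much worse and to handle far more of the disease mutations. Disease mutations tend to concentrate in conserved domains, so the imbalance probably runs the other way. A few inherited variants may also be real cancer-predisposing changes, but hardly the roughly 950 extra false positives involved.

The likeliest explanation is that the classifier partly confuses functionally damaging substitutions with cancer drivers. The 90% describes separation from largely harmless variation, while the 60% describes the harder separation from other harmful variation. Report both, and include inherited disease mutations as training negatives if that second distinction is your goal.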